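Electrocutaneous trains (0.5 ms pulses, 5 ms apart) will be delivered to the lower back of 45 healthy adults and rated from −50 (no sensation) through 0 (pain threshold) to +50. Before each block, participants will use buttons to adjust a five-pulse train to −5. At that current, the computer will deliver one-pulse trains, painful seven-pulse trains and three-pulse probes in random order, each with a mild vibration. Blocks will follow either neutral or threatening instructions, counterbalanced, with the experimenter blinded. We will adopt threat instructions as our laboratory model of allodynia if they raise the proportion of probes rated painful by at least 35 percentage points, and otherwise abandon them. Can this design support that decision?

Your counterbalancing and blinding address order and experimenter effects, and random delivery prevents participants from predicting the probe. Vibration accompanies every test train, so it cannot itself identify the painful ones. Precision also looks reasonable: even if individual changes have a standard deviation of 30 percentage points, 45 participants give a 95% interval of about ±9 points.

The calibration needs more thought, because it is repeated before each block. If participants adjust the current after hearing the threat, or while still affected by an earlier one, any increased sensitivity will lead them to choose a lower current. The procedure would then cancel the very effect you want to measure.

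Even with that avoided, the proportion rated painful depends on where the probes start. You anchor five pulses at −5, but test three. Pulses 5 ms apart summate, so removing two should weaken the sensation, possibly to well below threshold. For illustration, if probes average −20 with a standard deviation of 8, a substantial ten-point shift raises the painful proportion from about 1% to 11%. The same shift from −5 raises it from about 27% to 73%. An identical threat effect would fail your criterion in one case and pass in the other.

Nor can you infer the starting point from the calibration. Unpredictable, computer-delivered trains may hurt more than self-adjusted ones, while vibration may dampen them. These influences could offset the missing pulses, but nothing in the design ensures that they do.

As it stands, a large increase would be encouraging, but a small one would not justify abandoning threat instructions. I would run the study with the calibration revised in two ways. First, calibrate the three-pulse probe itself, delivered by computer with vibration among the other trains, so that it is usually nonpainful but close to threshold. Second, do this before any threat instruction and hold that current fixed across both conditions. Your 35-point rule would then be a fair test.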